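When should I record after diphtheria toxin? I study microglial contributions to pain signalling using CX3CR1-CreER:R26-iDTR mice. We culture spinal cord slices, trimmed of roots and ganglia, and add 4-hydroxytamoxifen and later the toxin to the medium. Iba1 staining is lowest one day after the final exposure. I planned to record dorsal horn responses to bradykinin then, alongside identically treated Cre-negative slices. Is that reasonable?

Record on day 1 as you planned, since that is when your own staining shows the deepest depletion.

The reason people delay with this line applies to pain testing in living mice. There, systemic toxin kills macrophages in the dorsal root ganglia along with microglia, even three weeks after tamoxifen. Both populations can promote pain, so an immediate test probably mixes their effects. Those experiments are best run three days after the last dose, when ganglion counts have rebounded and spinal microglia are still sparse, with cord, ganglia and paw skin stained afterwards.

Your ganglia were cut away before any toxin was added. Their macrophages cannot contribute to a difference between your slices, and there is no ganglion recovery to wait for. A delay would only give surviving microglia time to repopulate.

Keep the Cre-negative comparison, which covers nonspecific effects of both treatments. Record blind to genotype, check slice health and confirm Iba1 loss in the recorded slices. Treat the donor animal as the experimental unit, and report the outcome as an effect on cultured dorsal horn responses.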